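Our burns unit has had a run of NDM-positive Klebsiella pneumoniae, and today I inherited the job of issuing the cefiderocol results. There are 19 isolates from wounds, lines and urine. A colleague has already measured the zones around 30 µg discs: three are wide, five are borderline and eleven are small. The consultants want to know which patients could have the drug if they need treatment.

What matters most is getting a broth minimum inhibitory concentration (MIC) on the eleven small-zone isolates before anyone calls them resistant. It is tempting to retest just the five borderline ones, assuming they lie within EUCAST's area of technical uncertainty (ATU). But with metallo-β-lactamase-producing Klebsiella, a zone under that band may well come from a susceptible organism. Stopping at five could deny several patients one of their few options.

My worklist is as follows.

1. I check the three wide zones against the current table and release them only if they are susceptible and clear of the ATU. The other sixteen go out as pending.
2. I put all nineteen into microdilution, since the batch is small. Cefiderocol enters through iron uptake systems, so the cation-adjusted Mueller-Hinton broth must be iron-depleted. If I use a validated commercial panel, I first look for EUCAST warnings about it.
3. I adjust the inoculum to 5 × 10⁵ CFU/mL and leave the trays in air for 18 ± 2 hours at 35 ± 1°C.
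4. I record the lowest concentration at which growth shrinks to faint haze or a button under 1 mm, deferring to the manufacturer for a panel.
5. I issue susceptible for ≤2 mg/L and resistant for higher values, provided the breakpoint has not changed.
6. For the unit summary, I divide the susceptible count by nineteen and name the test used.

Published support is narrow, and our discs and agar may behave differently. I will start a running table of MIC categories for zones above, inside and under the ATU, recording how I score those inside. Before trusting small zones, I want at least 90% overall category agreement and at most 3% of MIC-susceptible isolates miscalled resistant. I will track the share of MIC-resistant isolates miscalled susceptible as well, and refer a few conflicts. Nineteen possibly related isolates cannot settle that question.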